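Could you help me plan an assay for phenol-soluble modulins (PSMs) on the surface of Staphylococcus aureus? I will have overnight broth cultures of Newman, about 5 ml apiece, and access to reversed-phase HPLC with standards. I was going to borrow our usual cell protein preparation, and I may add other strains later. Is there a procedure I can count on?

Extract the cells without breaking them. If your protein preparation uses lysostaphin and then 2% CHAPS, it will recover less PSM from these cultures than a wash, so it cannot provide a total.

Collect each culture at 2,300g for 20 minutes. Add 300 µl of 6 M guanidine hydrochloride to the pellet, give it 10 minutes on the vortexer, and centrifuge for 5 minutes at 20,400g. Prepare the liquid for HPLC and measure it against your standards.

Can you count on it? For better recovery from overnight Newman, yes. That is established for PSMα3 and the peak shared by PSMα1 and δ-toxin, even though the cause of the lysate loss is unresolved. Complete extraction is not guaranteed, and neither is the same advantage for other peptides or strains.

When you add a strain, incubate matched pellets with lysostaphin or plain buffer, bring both to 2% CHAPS in equal volumes, clear, and compare. Consistently less PSM after digestion shows loss without explaining it. For now, go ahead with the wash and report extractable surface PSM.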